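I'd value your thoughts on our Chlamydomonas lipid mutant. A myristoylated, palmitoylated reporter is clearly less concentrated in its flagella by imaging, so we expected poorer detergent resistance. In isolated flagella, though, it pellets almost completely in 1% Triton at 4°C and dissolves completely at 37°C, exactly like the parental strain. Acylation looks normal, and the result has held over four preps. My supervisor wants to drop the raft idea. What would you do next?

I'd extract at an intermediate temperature, starting around 20°C, before dropping the idea. Your two conditions are probably a floor and a ceiling: even weakly associated protein can pellet at 4°C, and even strongly associated protein dissolves at 37°C. In between, a weakened association can give way while a normal one holds. More repeats at the extremes won't reveal that.

- The right temperature for Chlamydomonas may differ, so start with a parental series in 1% Triton, such as 4, 10, 15, 20, 25, 30 and 37°C for 30 minutes. Choose the point where the reporter is just beginning to dissolve, then fix the temperature and timing.
- Use pre-equilibrated buffer and a controlled block, since drift near the transition can change the result. Spin near the extraction temperature where possible, because chilling can make insoluble material re-form.
- Match flagellar protein concentration, growth temperature and harvest time between strains. The detergent-to-lipid ratio strongly affects the result.
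- Blot equal proportions of supernatant and pellet, then compare pellet/soluble ratios between strains in at least three preps, keeping 4 and 37°C as controls. If the transition is too sharp, hold the temperature just below it and titrate Triton from 0.1 to 2%.
- Float one cold extract on an OptiPrep or sucrose gradient, since the axoneme also pellets and sedimentation alone doesn't establish membrane association.

A mutant that dissolves at a lower temperature or with less detergent has a weakened association. That would fit altered lipid packing, though it wouldn't exclude a change in anchoring proteins or prove that rafts exist in living cells.

The other possibility is that you're only testing the reporter that successfully reached and stayed in the flagella, which may behave normally. Blot whole cells, cell bodies and flagella in the meantime, as this is quick and you may have the material already. Less reporter overall points to expression or stability, whereas a normal total with less in the flagella points to targeting or retention.

If the strains still match through the transition, I'd agree with your supervisor and stop using detergent resistance to explain the phenotype. I'd move to photobleaching, where slower recovery of a whole flagellum suggests impaired entry and faster loss after bleaching the cell body suggests poor retention. Laurdan imaging would give you a detergent-free check of lipid order. Agreeing on that stopping point beforehand should make the extra experiment easier to sell.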